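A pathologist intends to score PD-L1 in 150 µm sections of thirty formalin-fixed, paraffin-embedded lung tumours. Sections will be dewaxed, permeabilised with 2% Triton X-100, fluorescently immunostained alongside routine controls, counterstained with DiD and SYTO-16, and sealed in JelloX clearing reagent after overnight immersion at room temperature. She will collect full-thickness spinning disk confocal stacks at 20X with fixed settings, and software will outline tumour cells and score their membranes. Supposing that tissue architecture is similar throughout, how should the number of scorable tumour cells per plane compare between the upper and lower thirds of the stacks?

I first ask what makes a cell scorable: a visible nucleus and a traceable outline, whether or not it carries PD-L1. Paraffin processing, dewaxing and Triton all remove lipid that DiD would normally occupy, so I expect less crisp outlines than in fresh tissue. However, that extraction runs through the whole section, so it should affect both thirds alike. Any dye loosened by overnight clearing should also be lost fairly symmetrically.

Next I wonder about reagent access. Antibodies could stain the centre less well, but the upper and lower thirds of an immersed section each have an exposed face, and the counterstains are much smaller. Poor antibody penetration would mainly alter the positive fraction.

That leaves the optics. With fixed settings, scattering, pinhole crosstalk and bleaching can dim deeper planes. They would have to erase boundaries to reduce the count, though, and overnight index matching should be ample for 150 µm at 20X. Sealing also prevents the medium from drying and changing its refractive index.

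I therefore expect about the same number of scorable tumour cells per plane in the upper and lower thirds, with perhaps slight dimming at depth, once incomplete planes at the cut surfaces are excluded.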